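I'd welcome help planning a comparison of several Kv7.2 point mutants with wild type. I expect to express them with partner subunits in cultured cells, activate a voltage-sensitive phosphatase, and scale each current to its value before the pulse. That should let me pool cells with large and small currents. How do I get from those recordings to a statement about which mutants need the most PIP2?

Scaling every trace removes the starting current, and you need that to interpret the decay. A channel that needs more PIP2 usually shuts down sooner, but there are exceptions. In CHO cells at room temperature, channels containing Kv7.2 A337T or A337G need more PIP2 and still decay several times more slowly. How far this extends to other positions is unknown, so test your mutants as follows.

1. Keep subunit ratios consistent. For heteromers, use mutant Kv7.2, wild-type Kv7.2 and Kv7.3 at 1:1:2. Composition matters, since the A337 mutants are only partly rescued by extra PIP2 when expressed alone.
2. Prepare each mutant and wild type with and without PIP5K, an enzyme that synthesizes PIP2. Measure current at +40 mV and divide by cell capacitance. This is the most important addition to your plan.
3. Confirm that PIP5K increases wild-type current, by something like 1.5-fold for the heteromer. If it doesn't, troubleshoot before interpreting the mutants.
4. In phosphatase-expressing cells, apply +100 mV for 10 seconds, followed by −20 mV for 30 seconds. Wild type should drop within seconds and return along an S-shaped curve. Give decay and recovery separate entries.
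5. Compare the rescue with the kinetics for each mutant. If you also need to order apparent affinities, apply PIP2 analogues to excised patches. That sidesteps any change in channel number during prolonged PIP5K expression.

For a slow mutant with normal basal current and little gain from PIP5K, tighter binding remains a reasonable reading. For one with small, poorly rescued current, examine trafficking and conduction, as even a pore mutant mixed with wild type can show partial rescue. For one that begins low and reaches the wild-type level, write that it requires more PIP2 and responds more slowly to depletion, and make no claim about its affinity.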